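Threads barely a fifth of a micrometre wide reach inward from a sea urchin embryo's outer cells, carrying most of its signalling protein Ephrin. Routine fixatives destroy them, leaving a handsome specimen that understates how far the protein extends.

Fly researchers fix brains to sample many animals at one time of day. But fine projections on clock neurons disappear, probably because they are poorly stabilised. In both fields, the attempt to freeze a moment alters it.

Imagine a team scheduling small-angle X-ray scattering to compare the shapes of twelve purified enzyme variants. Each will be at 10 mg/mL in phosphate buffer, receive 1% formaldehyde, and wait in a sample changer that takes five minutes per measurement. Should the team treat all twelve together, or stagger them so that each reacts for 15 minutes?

Both timetables trust a preservative to hold things still, yet molecules can gather and distort as it works. The enzymes are as exposed as those fragile projections, though their characteristic error is added bulk. Treating them together could make later variants look larger, while staggering could merely give all twelve equal time to clump.

The familiar cell fixative, 1% formaldehyde, can aggregate purified proteins in under 10 minutes. The team should build its schedule around the cross-linker BS³, which at 1-10 mM leaves scattering practically unchanged for up to an hour. It should try 1 mM for 30 minutes, quench with 20-50 mM Tris before queuing, and check against untreated protein. If formaldehyde is required, the recipe is 0.1%, stopped within 20 minutes with 500 mM Tris.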